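When a mock community looks too rich

Illumina 16S reads from an even mock community of about 20 species can give 25 to 125 times the expected number of operational taxonomic units (OTUs) when processed with QIIME 1 uclust and ChimeraSlayer. Mild filtering still leaves roughly 100 to 175 OTUs. It is tempting to raise the abundance cutoff until the count looks right, but harsh cutoffs have a cost. Compared with removing singletons, requiring 0.25% in at least one sample cuts between-run variation in richness by nearly 40%, yet can halve faecal richness and remove true mock members.

Cutoffs that make such a mock look right reportedly over-filter natural samples. Whether the discarded OTUs are real rare taxa is unproven, as many could be the same artefacts that inflate the mock.

The size of the mock's surplus is largely due to the pipeline. Where uclust leaves hundreds of spurious OTUs, UPARSE, mothur (dropping sequences with three or fewer reads) and denoisers usually leave about a dozen or fewer. Missed chimeras likely explain many of the uclust extras. UPARSE leftovers often reflect cross-contamination, including reads leaking between libraries.

The surplus occurs with V4 and V4-V5 amplicons, whether uclust runs de novo, against a reference or both. It is much smaller in at least some denoised 454 data. Uclust also inflates faecal diversity despite mild filtering, though not necessarily as much as the mock's.

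By default, start with a mild filter. One workable recipe, not known to be more accurate than a mock-tuned cutoff, is to drop OTUs with one or two reads, then those below 0.005% of all reads in the dataset. Confirm that every mock member is recovered, since even input does not guarantee abundant reads: Propionibacterium can nearly vanish from V4 libraries. If the mock stays several-fold too rich, inspect the extras for chimeras and contamination, and switch from uclust to UPARSE, mothur or a denoiser.

Once the pipeline is settled, compare cutoffs on either side of 0.005% on the mock and replicate libraries of a few natural samples, blind to group labels. Go lower if a cutoff removes true mock members, or recurring sequences that are not chimeras, contaminants or error variants of abundant sequences. If it removes mostly sporadic sequences and your conclusions hold across cutoffs, it is defensible. Either way, confirm that any group differences persist after rarefying.

Keep the filter mild unless your real samples also support a stricter one.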